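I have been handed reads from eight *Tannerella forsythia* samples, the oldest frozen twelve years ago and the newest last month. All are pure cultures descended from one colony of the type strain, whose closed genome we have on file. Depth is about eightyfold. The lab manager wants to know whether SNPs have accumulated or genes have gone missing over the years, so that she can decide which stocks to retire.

Comparing old and new *Tannerella* makes me pause over the reference. In dental calculus, reads from *Candidatus* Tannerella abscondita map to *T. forsythia*, and its lack of prtH and forsylisin can pass for change over time. With calculus, I would assemble first and establish species by average nucleotide identity.

That confusion needs an unrecognized relative to supply the reads. These are pure cultures from a single colony of a sequenced strain, so their identity is settled and ordinary mapping is right.

I will trim the reads, align them to our closed genome, and call variants with the usual depth, base quality and mapping quality filters. I will mask repeats for SNP calling and keep allele frequencies, since a variant may occupy only part of a culture. For deletions, I will look for stretches without coverage and confirm them with reads spanning the junction. Then I will list the changes by freezing date. Well-supported differences can be read as changes within our strain, and the manager can keep the stocks closest to the original.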